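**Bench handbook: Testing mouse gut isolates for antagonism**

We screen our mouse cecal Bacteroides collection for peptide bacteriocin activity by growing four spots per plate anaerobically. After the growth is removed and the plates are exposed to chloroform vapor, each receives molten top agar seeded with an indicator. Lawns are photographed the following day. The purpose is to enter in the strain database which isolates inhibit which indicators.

A poorly diffusing peptide can sit on the agar surface and be spread by the pour, leaving smears and separate clear patches far from its producer. Location alone is therefore insufficient for a database entry. Step 4 matters most.

1. **Circle each spot on the plate base before removing it.** Pour the same way each time, avoid swirling, and draw an arrow from the pouring point. These marks let you reconstruct where material could have traveled.
2. **Examine the lawn from edge to edge.** Make separate entries for cleared footprints, streaks joined to them, and detached patches. Set no requirement for roundness or width, because real activity can resemble torn agar or phage plaques.
3. **Follow streaks back toward possible origins.** Enter "unresolved" for any other isolate that a streak or patch overlaps. Never award a patch to the closest circle, since an inactive strain may simply be in the way.
4. **Repeat with one candidate per plate.** Include a plate with no producer, and repeat all four isolates if the origin is doubtful. This removes neighbors as an explanation. A positive must inhibit again, but need not reproduce its pattern.
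5. **Pour replicates from a different side.** Streaks that turn with the flow support displacement, while similar gaps on the empty control suggest bad overlays. Where feasible, tie activity to a gene by showing that deletion reduces it and complementation restores it.
6. **Report irregular inhibition without a size.** Its area partly reflects the pour. For potency, titrate peptide in broth or apply about 5 µl of each serial dilution to set top agar. Run the solvent too, as mild acid alone can inhibit.

Keep strains that inhibit themselves, because true producers can. Displacement is an interpretation of limited observations, so these steps are precautions and no spacing is known to be safe. Streaking does not prove that an inhibitor is a peptide.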